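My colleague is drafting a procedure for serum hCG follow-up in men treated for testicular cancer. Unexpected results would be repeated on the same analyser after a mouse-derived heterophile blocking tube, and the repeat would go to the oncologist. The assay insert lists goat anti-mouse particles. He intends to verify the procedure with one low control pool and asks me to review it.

Blocking can add false signal, and it can do so in some sera while leaving most nearly untouched. In children with clinically inconsistent LH, Scantibodies tubes at least double roughly a quarter of Beckman DxI 800 results, some by tenfold or more, although the Roche Cobas e601 shows little change. Whether adult hCG is affected needs checking here. The anti-mouse coating may be involved, or particular sera may react with the blocker independently of it; a single pool is inadequate in either event.

He should take 12 to 15 individual low-hCG sera, including unsuspicious ones, and measure each after an hour in a blocking tube and an hour in a plain tube. If any repeatably doubles only with blocker, he must stop regarding blocked results as corrected.

Unexpected specimens should go first to a differently designed platform. Any blocking investigation should include treated and untreated aliquots on both, assessed per patient with the usual offset allowed for. Since a false rise could suggest relapse, I will approve the procedure only once it requires second-platform confirmation of every increase after blocking.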